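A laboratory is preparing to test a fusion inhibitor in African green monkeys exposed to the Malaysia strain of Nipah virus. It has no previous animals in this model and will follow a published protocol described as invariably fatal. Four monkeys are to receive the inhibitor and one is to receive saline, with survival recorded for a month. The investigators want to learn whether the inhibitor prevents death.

**1. If the saline animal dies and two or more treated animals live, has protection been shown?**

No. Some untreated monkeys of this species survive this strain. They are infected, develop antibodies and are alive at a month, although with inflamed brains. Take 50% survival as a planning case and assume the inhibitor is inert. The control dies with probability 1/2, and at least two of four treated animals live with probability 11/16. The apparently encouraging outcome therefore arises by chance with probability 11/32, or about one time in three.

**2. How should the investigators check the description "invariably fatal"?**

They should count only untreated animals tested under conditions comparable to theirs. With n deaths and no survivors, the one-sided 95% upper confidence limit for survival is 1 − 0.05^(1/n). A published claim can rest on n = 1, for which the limit is 95%.

They should then examine untreated survival under their own conditions, endpoint and follow-up. Because monkeys are scarce, the trial's control group can serve. One survivor with confirmed infection disproves uniform lethality in their setup, whereas a few deaths leave the matter open.

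**3. What design should replace the draft?**

Lacking many recent, consistent untreated deaths of their own, they need a concurrent saline group sized for some members to live. Six per group is a suggested minimum that has not been tested, so it must be checked. They should choose plausible control and treated survival rates, list the possible outcomes, and add up the probabilities of those their planned test would call significant. That sum is the power.

For example, with a two-sided Fisher's exact test at 0.05, six survivors out of six is significant only if at most one of six controls lives. At 50% control survival, that has probability 7/64, about 11%. They should increase the numbers until power is adequate, then judge the inhibitor against the saline group.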